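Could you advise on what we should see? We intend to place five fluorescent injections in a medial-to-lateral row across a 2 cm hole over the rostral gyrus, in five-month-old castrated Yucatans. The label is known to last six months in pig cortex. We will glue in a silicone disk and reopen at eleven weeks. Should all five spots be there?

Fading is the usual fear, but your label comfortably outlasts the interval. I would think instead about returning to a viewpoint that may have moved, because you then survey different ground without knowing it. Ship-based plankton surveys can miss regional warming, possibly because their routes wander into colder water.

Your route is the hole, and it sits in a growing skull. Expect fewer than five visible spots, which could easily be mistaken for failed injections.

In these pigs, remodeling puts lateral cortex under bone within 1–3.5 months. Medial spots should remain visible, and the middle one is uncertain. Turn your row to run front to back in the medial half, avoiding the sinus and its veins, and make a vessel map. If a spot is absent, trace its vessels, cut back the lateral rim, resecure the disk and look again.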